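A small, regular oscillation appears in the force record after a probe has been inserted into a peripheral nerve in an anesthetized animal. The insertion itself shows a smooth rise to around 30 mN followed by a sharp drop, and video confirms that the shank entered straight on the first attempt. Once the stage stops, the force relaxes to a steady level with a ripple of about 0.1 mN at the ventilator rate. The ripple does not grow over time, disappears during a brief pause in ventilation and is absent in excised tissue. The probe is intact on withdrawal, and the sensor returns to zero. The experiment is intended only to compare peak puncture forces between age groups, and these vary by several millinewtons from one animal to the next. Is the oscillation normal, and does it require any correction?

Yes, the oscillation is normal, and it needs no correction. Each breath moves the tissue slightly against the stationary probe, and the sensor registers that movement. A ripple that follows the ventilator, stops when ventilation pauses and is absent in excised tissue is respiratory motion, so you have already done the checks that matter.

At 0.1 mN, it is about 0.3% of your puncture force and far smaller than the variation between animals. Take the peak just before the sharp drop, relative to the baseline before contact. There is no reason to pause ventilation or filter out the ripple, and smoothing could blunt the peak you want to measure.

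Carry on with the same insertion speed, angle, tip geometry and nerve tension across age groups. If you make several punctures per nerve, use fresh sites and treat the animal as the unit of analysis.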